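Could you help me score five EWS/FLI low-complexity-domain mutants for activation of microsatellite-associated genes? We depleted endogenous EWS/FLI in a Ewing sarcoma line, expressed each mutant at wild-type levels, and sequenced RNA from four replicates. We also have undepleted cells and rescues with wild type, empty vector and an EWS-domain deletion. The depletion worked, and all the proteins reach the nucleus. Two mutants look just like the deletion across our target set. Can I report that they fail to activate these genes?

Yes, provided the replicate statistics support that impression. The time to distrust a negative is when it comes from a microsatellite cloned alone before a basal promoter, because a mutant can fail there and still work in native surroundings. You measured endogenous genes, with every repeat in its own chromosomal setting. That source of error is absent, and you do not need to build reporters.

Proceed with an ordinary rescue analysis. First, define your targets as microsatellite-associated genes whose expression falls on depletion. Next, compare each construct with empty vector, using the same false-discovery and effect-size thresholds throughout. Report the fraction of targets restored, together with the size and direction of the changes. Use wild-type rescue as your benchmark, since even it will not restore everything.

Then compare the two weak mutants with the deletion, including confidence intervals, and look gene by gene for any rescued subset. If they remain at deletion level, report no detectable activation of these targets in this line. Any claim about transformation needs its own assay.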